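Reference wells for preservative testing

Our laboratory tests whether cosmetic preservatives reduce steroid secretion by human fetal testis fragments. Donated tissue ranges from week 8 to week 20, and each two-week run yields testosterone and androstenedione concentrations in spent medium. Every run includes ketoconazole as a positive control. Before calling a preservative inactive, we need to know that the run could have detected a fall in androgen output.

1. Keep hCG and LH out of the shared medium. Adding hCG to support Leydig cells seems prudent, but it can hide ketoconazole's effect and so spoil your positive control. Even second-trimester fragments make enough testosterone unaided.
2. Split each donor's tissue among vehicle, 1 µM ketoconazole and test compounds, all at 0.1% DMSO, because donors differ in output.
3. Reserve 1 IU/mL hCG for its own arm, which shows responsiveness without disturbing the comparison.
4. Change the 40 µL drops completely every 48 hours and pool each fragment's medium across 14 days. This supplies enough assay volume, although brief effects are lost.
5. Measure by LC-MS/MS and compute 100 × (1 − treated/that donor's vehicle mean). Judge it by age, since ketoconazole should remove about two thirds of testosterone at weeks 7–10 but under half from week 12.
6. Verify this fall in your own cultures before scoring preservatives, because laboratories disagree and evidence for masking is thin. If a project requires hCG, run vehicle and ketoconazole with and without it, and retain it only if suppression survives.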